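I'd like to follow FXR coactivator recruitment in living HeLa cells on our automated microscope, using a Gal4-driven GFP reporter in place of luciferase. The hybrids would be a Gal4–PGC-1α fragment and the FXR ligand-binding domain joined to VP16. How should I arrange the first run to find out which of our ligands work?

Your GFP will come from the same contact between hybrids that drives luciferase, and in HeLa cells this pair needs cotransfected RXR to show a response, even to obeticholic acid. Gal4's DNA binding doesn't remove that need, so dark wells could hide good ligands. Image vehicle, a potent agonist and a weaker one with and without unfused RXR on one plate, matching total DNA and comparing background fluorescence too. Include RXR with empty VP16. If FXR-dependent fluorescence requires RXR, screen at a constant dose and score it as recruitment with RXR present.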